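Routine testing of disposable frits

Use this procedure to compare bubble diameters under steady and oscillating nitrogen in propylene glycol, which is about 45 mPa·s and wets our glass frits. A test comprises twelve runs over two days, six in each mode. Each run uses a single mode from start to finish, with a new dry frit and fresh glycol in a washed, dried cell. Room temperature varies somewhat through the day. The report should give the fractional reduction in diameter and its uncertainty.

Steady measurements must come first when one frit serves both modes in a viscous, wetting liquid, because oscillation can leave that frit making smaller bubbles long afterward. Here, every run begins with a new frit and a fresh fill. No steady run inherits pores exposed to pulsing, so ordinary randomization is appropriate.

1. Arrange the runs as six consecutive pairs, each containing both modes, and toss a coin for the order within each pair. This keeps temperature drift from favoring either mode.
2. Select the mode before connecting the cell, so that the frit receives only its assigned supply.
3. Set the same mean outlet flow each time and log the liquid temperature, since both can influence diameter.
4. Let bubble size settle before filming, to exclude start-up behavior.
5. Calculate one number-mean diameter per run, because the frit is the independent unit.
6. For each pair, compute 1 − (oscillating diameter/steady diameter). Report the average and its confidence interval across all six pairs, whichever mode came first.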